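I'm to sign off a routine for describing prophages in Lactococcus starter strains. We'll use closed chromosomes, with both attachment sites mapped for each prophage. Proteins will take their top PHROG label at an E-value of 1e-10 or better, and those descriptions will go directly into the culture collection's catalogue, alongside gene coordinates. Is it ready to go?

Stray host genes would be the obvious concern, but the mapped attachment sites fix the boundaries.

I'm less comfortable that one number is certifying both a relationship and a function. It can only speak to the first. Wherever descriptions pass from a reference to its relatives, a mistake in the reference passes along at full confidence. Our catalogue could thus assign a gene to the wrong process in strain after strain, though I can only suspect that for these prophages.

Kuttervirus shows what to look for. Its phrog_800 protein, a "terminase small subunit" in the September 2021 release, is probably a deoxynucleoside kinase: the usual terminase pair is elsewhere, its neighbours make DNA precursors, and it matches kinase structures.

Before signing, I'll add a scan for doubled roles within each prophage, a pdb70 search of named and unnamed proteins alike, and a reading of flanking genes. When these converge on a different function, we'll replace the label even at 1e-10, keeping the original and release on file. Odd position alone won't be enough.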